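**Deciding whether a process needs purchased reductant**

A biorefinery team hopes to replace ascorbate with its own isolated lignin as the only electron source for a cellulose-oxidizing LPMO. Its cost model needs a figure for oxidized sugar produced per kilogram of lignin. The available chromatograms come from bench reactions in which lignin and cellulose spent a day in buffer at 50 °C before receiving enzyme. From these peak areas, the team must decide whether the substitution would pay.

Before costing anything, remeasure the yield with dry lignin, cellulose, buffer and enzyme brought together at once. Although dissolved phenolics seem to deliver the electrons, a day of warm contact without enzyme can depress yield with nothing removed. The existing figures could therefore make a useful lignin look uneconomic. Support for this effect is limited and laboratories disagree, so replicate both schedules with equal time after enzyme addition. Divide the held blank-corrected peak area by the fresh one. Unless the ratio approaches or exceeds one, design and cost the process around simultaneous addition.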